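Dear student,

A league table misleads when something besides merit earns places in it. Molecular biologists rank silencing RNAs by how much they dim a fluorescent reporter carrying their target. In long reporters, RNAs aimed far from the fluorescent gene tend to look weaker, possibly because translation carries on after a distant cut or the message folds differently. Position gets mistaken for potency, as any unnoticed contributor might be. That brings me to your proposal.

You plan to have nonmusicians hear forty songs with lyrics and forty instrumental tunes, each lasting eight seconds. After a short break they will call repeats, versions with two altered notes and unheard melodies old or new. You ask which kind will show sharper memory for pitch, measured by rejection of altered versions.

Your rejection rate is likewise open to a second influence, and will favour whichever music has more of it. Pitch memory is your potency, and ease of retrieval is your target position. If instrumental tunes return to mind less often, they may come first just by seeming unheard. I can't promise that order. The reversal between indices is known for emotional and neutral scenes, and music needs its own check.

The biologist can move the target closer, but you need to change the answers available, since "new" lumps a forgotten tune with a detected wrong note. Add "similar", and supply unheard melodies of both kinds. For each listener and kind, take the "similar" rate for altered versions minus that for unheard melodies. If instrumentals lead only in "new" answers, suspect poorer retrieval.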